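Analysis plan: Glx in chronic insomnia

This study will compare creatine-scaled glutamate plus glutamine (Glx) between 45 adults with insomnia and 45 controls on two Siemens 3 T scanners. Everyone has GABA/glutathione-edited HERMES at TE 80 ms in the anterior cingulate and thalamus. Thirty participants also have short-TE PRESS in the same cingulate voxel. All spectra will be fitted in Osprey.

The full-cohort comparison will be exploratory, particularly in the thalamus, because HERMES Glx does not reliably preserve the participant ranking given by PRESS. A conversion factor cannot repair that, so estimates will never be pooled.

We prespecify the GABA difference spectrum, reserving the sum for sensitivity analysis. Although the sum retains all transients and avoids subtraction, its adult between-subject coefficient of variation (CV = SD/mean) tends to be higher, roughly 20–25% against 10–17% in the cingulate. Its Glx may also depend on linewidth.

1. Because evidence from other laboratories is mixed, we will calculate each measure's CV and linewidth correlation, by region and scanner, before unblinding.
2. Group models will include linewidth and scanner, and we will compare spectral quality between groups.
3. In the paired subset, PRESS will be primary. Each HERMES estimate will be compared with it using a consistency intraclass correlation and a Spearman correlation controlling for linewidth.
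4. We will regress paired percentage differences on pair means, with a slope suggesting proportional bias.

Substitution for cingulate PRESS will require consistency above about 0.75.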